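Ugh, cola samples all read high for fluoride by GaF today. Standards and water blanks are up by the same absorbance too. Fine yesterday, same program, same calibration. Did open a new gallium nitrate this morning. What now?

The new gallium nitrate is almost certainly carrying fluoride. Every firing gets the same dose, so blanks, standards and colas all rise equally.

1. Fire the gallium and usual modifiers without sample, then double only the gallium. A blank that roughly doubles points to that solution.
2. Compare with yesterday's gallium or another lot. If the blank drops, switch, recalibrate and rerun the colas.
3. If it stays high, replace the water and other modifiers one at a time, using clean plastic that has never held HF.

If this is your only bottle, remake the solution first. A small, steady blank is workable if you recalibrate with it and recheck your quantification limit and QC. Don't report today's results against yesterday's calibration, and blank test future lots before the old one runs out.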